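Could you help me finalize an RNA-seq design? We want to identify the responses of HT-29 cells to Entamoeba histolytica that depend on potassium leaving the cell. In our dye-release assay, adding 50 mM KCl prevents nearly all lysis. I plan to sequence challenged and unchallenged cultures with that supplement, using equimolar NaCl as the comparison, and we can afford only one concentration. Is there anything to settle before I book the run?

Settle the concentration first, using your lysis assay. NaCl at 50 mM can block most amoebic killing too, so you could end up sequencing two almost fully protected groups and missing the responses you want. Potassium selectivity shows up as protection at lower doses.

1. Prepare KCl, NaCl and choline chloride at roughly 1.5, 3, 6, 12.5, 25 and 50 mM added, with an unsupplemented reference. Choline can also protect, so it needs the full range. Note your medium's own potassium, typically around 5 mM.
2. Run potassium sulfate at half each molarity to supply equal potassium without extra chloride.
3. Add the salts just before the amoebae and read at about an hour. Subtract release from parasite-free wells with the same salt and dose, then scale unsupplemented killing to 100%. Drop doses that damage cells alone.
4. Fit killing = B + (100 − B)/(1 + (c/IC50)^h). Here c is added cation, B is the lower plateau, h is the slope and IC50 is the dose giving half the maximal protection. Report plateaus and confidence intervals.
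5. Divide each control's IC50 by the KCl value. Proceed if both ratios are reliably above one and the potassium salts have similar potency. The shift may be only a few fold, so replicate well.
6. Sequence where the curves are furthest apart. If their shapes are similar, use the square root of the product of the IC50s for KCl and the strongest control. Do not borrow this dose from another cell type.

Before attributing any genes to host potassium efflux, remember that the amoebae also experience the salt. Silence host channels, or pretreat the HT-29 cells with blockers and wash before challenge. Check that potassium falls before lysis, and use thallium flux to see whether your control salts also dampen channel activation.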